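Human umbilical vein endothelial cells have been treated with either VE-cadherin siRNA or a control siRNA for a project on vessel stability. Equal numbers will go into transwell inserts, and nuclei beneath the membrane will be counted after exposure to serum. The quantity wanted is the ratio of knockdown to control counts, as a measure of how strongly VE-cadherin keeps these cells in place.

Seed densely and let junctions assemble on the insert before adding attractant. The reason follows from a simple model of the counts.

Suppose a free cell crosses with probability p, and a joined cell with probability p(1 − r), where r is the restraint. If a fraction f of N controls is joined, their expected count is Np(1 − fr). A knockdown lacking that restraint gives Np. The ratio is therefore 1/(1 − fr).

Fresh dissociation or sparse seeding pushes f towards zero, so the ratio approaches one however large r is. More replicates cannot repair this.

To raise f, plate about 120,000 cells/cm² and hold them for 12 hours with medium lacking serum, insulin and IGF1 on both sides. Then shift the intact insert over 10% serum, and fix after about six hours, or longer for slow cells. A spare fixed at transfer measures earlier crossing.

These starting values come from melanoma, and endothelial cells often tolerate starvation poorly. Try shorter settling times too, choosing one that leaves controls alive with VE-cadherin outlining their contacts.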